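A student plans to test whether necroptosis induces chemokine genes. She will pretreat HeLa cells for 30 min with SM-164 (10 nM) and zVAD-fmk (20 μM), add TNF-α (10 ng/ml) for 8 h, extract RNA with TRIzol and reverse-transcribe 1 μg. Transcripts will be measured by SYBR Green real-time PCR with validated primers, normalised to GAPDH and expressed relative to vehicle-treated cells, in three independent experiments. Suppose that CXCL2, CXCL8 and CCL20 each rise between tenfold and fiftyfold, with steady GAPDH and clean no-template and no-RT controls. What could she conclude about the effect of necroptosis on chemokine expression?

I first need to know whether these cells can undergo necroptosis. TNF-α, a Smac mimetic and zVAD-fmk trigger it through RIPK1, RIPK3 and MLKL, but ordinary HeLa cells lack RIPK3 expression. Unless hers have been engineered to express it, MLKL should remain unphosphorylated, and with caspases also inhibited, I expect most cells to survive.

Could the reagents produce a tenfold to fiftyfold rise anyway? CXCL2, CXCL8 and CCL20 are all strong NF-κB targets, and 10 ng/ml TNF-α can readily induce them on that scale. SM-164 may reshape the response by depleting cIAPs, but I would not count on it abolishing induction. Steady GAPDH and clean PCR controls support a real increase without identifying its cause.

I would conclude only that the cocktail induces these transcripts, most likely through TNF signalling without any necroptosis. To test her question, she needs RIPK3-expressing HeLa cells alongside empty-vector cells, or a competent line such as HT-29, with phospho-MLKL and membrane rupture confirmed. She should compare the full cocktail with TNF-α alone and with SM-164 plus zVAD-fmk, then test whether MLKL knockout or necrosulfonamide reduces the induction. Only that MLKL-dependent portion could be credited to necroptosis.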